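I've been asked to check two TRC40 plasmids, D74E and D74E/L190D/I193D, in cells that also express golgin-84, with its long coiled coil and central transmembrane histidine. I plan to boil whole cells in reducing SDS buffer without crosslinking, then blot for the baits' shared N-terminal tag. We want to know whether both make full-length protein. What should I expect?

The usual fear, that mutations might spoil antibody recognition, doesn't apply to an unchanged tag.

I do have a supposedly inactive variant here, and those often retain some function. This one loses ordinary clients but holds golgins with a central anchor histidine, possibly through its added negative charge. In a pull-down, that could fool me into calling the interaction groove-independent.

But the error needs binding to affect my readout. The mutant may well hold golgin-84 inside these cells, yet boiling in SDS separates them, and I'm only reading the bait's size. I'll run the ordinary blot with an untransfected lane and size markers. If both plasmids are sound, each should give a band near 40 kDa plus the tag, and I'll pass them on that basis.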